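A fertile maize plant can lack the fertility-restoring mutation that its siblings carry, having gained another. Geneticists who demand their candidate in every fertile descendant can therefore discard the right gene because of one plant.

In mass spectrometry, a default intensity filter can keep a compound's main ion but delete the faint companions needed to establish its mass. Detection looks healthy while assignment fails. Both rules reject real but atypical cases unexamined.

**Exercise.**

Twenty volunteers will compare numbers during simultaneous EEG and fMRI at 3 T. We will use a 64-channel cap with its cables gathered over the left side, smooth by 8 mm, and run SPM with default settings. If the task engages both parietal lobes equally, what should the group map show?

**Solution.** A fixed entry requirement precedes the statistics, and such requirements remove whatever is real but faint. SPM keeps voxels exceeding 80% of global mean intensity in every volume and participant. Dim cortex corresponds to the faint ion, and one volunteer to the exceptional plant. The map may therefore look falsely right-sided.

EEG equipment, probably the cables, can darken cortex enough that it is never tested. Overlay individual and group masks on the anatomy, and inspect mean images for dark patches. Where excluded cortex retains signal, multiply each person's normalised, smoothed volumes by the group mean image divided by their own. Refit both levels and confirm parietal coverage before comparing sides.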